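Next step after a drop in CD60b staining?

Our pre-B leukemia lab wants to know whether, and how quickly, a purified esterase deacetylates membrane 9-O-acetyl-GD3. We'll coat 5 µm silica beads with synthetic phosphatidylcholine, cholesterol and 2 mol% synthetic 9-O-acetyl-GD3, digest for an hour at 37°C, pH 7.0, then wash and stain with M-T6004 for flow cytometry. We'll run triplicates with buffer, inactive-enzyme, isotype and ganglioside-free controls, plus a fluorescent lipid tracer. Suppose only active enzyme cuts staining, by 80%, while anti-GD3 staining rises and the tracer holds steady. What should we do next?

It depends first on whether anything besides deacetylation could remove that epitope. The ganglioside might leave the beads, or the coating might peel away. A steady tracer argues against bulk membrane loss, and although it cannot exclude selective ganglioside extraction, extraction would not make anti-GD3 staining rise. A contaminating sialidase fails for a similar reason, since it would destroy the GD3 epitope too.

The acetyl group could also hydrolyze spontaneously or migrate along the sialic acid side chain. An hour at pH 7.0 is mild, however, and migration tends to favor the 9 position. Your buffer and inactive-enzyme beads experience the same conditions and keep their staining. Protein sitting on the headgroup and blocking M-T6004 is similarly unconvincing, because the inactive enzyme does nothing and a second antibody binds better after digestion.

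What about the remaining 20%? Some ganglioside will face the silica, out of the enzyme's reach, but the antibody cannot reach it either, so you are essentially measuring the outer leaflet. Residual signal could simply be unfinished reaction plus background. These synthetic beads also have no acetylated glycoproteins, resynthesis or trafficking to complicate things. Acetate washes away and GD3 stays anchored, which is exactly what your two stains report. I would be confident that the enzyme deacetylates membrane 9-O-acetyl-GD3.

That leaves how quickly, which one endpoint cannot tell you. Go straight to a time course on the same beads, say 0, 2, 5, 10, 20, 40 and 60 minutes, at fixed enzyme and bead concentrations. Stop each aliquot by cold dilution and prompt washing, then read both antibodies as before. Because antibody binding need not be proportional to surface density, include beads with known ratios of acetylated to plain GD3, totaling 2 mol%, to convert fluorescence into the fraction remaining. From that curve, report the half-time and the initial rate at your stated enzyme concentration. The identity of the reaction is well enough supported to spend your next experiment on its speed.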